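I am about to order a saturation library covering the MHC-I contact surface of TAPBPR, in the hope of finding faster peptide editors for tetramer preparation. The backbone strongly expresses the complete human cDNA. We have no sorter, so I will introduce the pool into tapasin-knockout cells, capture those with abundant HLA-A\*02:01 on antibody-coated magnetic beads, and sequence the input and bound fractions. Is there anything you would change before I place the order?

Change the backbone so that the TAPBPR luminal domain sits on the HLA-G transmembrane domain. Beads collect cells with restored HLA however it got there, and native TAPBPR can restore it without engaging folded molecules. The TN6 mutant lacks that binding yet rescues well, probably by chaperoning nascent MHC-I in the ER and Golgi. Your bound fraction would therefore retain poor editors. The HLA-G chimera travels to the surface, and its rescue is sensitive to TN6.

Pilot empty vector alongside wild type and TN6 in both backbones. Stain an aliquot of each and calculate (TN6 − vector)/(wild type − vector) from fluorescence. Expect a high native value, and proceed only if the chimeric value is near zero. Check also that your beads recover wild-type chimera cells preferentially over chimeric TN6 cells, and measure total and surface TAPBPR.

If you can select both libraries, favor substitutions at tolerant positions that enrich more in the chimera. Positions near the MHC-I α2 helix are promising. Enrichment remains a proxy, so confirm faster exchange using purified ectodomains.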